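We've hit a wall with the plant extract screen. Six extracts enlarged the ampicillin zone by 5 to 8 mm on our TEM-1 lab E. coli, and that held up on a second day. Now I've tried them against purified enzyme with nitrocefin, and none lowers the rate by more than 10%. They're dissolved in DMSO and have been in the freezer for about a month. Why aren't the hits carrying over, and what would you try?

Most likely your extracts aren't TEM-1 inhibitors. A bigger ampicillin zone can also come from an extract's own antibacterial activity or from a leakier outer membrane. Less likely, the enzyme assay is missing real inhibition, or the stocks have deteriorated.

Start by repeating the disk test with the thawed stocks, including extract alone, DMSO alone and extract with an unrelated antibiotic such as erythromycin. Run the same strain without TEM-1 alongside. A zone from extract alone means direct activity, while boosting erythromycin suggests permeability or efflux. If the original effect has gone, make fresh extract and store it in dry aliquots.

If the effect is specific to ampicillin and the TEM-1 strain, revisit the enzyme assay, since dilution and competition from nitrocefin can hide weak or slow inhibitors. Redissolve any precipitate, preincubate a range of extract concentrations with enzyme for 10 to 30 minutes, and measure initial rates with about 50 µM nitrocefin. Match DMSO at 2% or less, blank for extract colour, and include clavulanate to prove you can detect inhibition. Adding 0.01% Triton X-100 helps exclude aggregation artefacts.

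If that's still flat, run ampicillin checkerboards on both strains. An extract with an FIC index of 0.5 or less is still worth fractionating as a potentiator, using the cell assay to follow activity.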